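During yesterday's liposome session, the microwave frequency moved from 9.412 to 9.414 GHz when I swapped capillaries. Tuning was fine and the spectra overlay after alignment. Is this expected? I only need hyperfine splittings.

Yes, that is expected, and your hyperfine splittings are unaffected. Each capillary loads the resonator slightly differently, through small differences in glass thickness, water volume and position, and the automatic frequency control follows the new resonance. A change of 2 MHz is ordinary for aqueous samples.

At X-band, that change moves the whole spectrum upfield by about 0.7 G, or 0.07 mT, which is why you needed to align the traces. Hyperfine splittings are distances between features within one spectrum, so the common shift cancels. With normal tuning and spectra that overlay, there is nothing to correct or repeat.

You can therefore read the splittings straight from the original traces. For three narrow lines, take half the distance between the low-field and high-field zero crossings. For an anisotropic membrane spectrum, take half the separation between the outermost low-field maximum and high-field minimum, and report it as the outer splitting, since it is not the isotropic coupling. The high-field minimum is often broad and shallow, so fitting a parabola through the points around it is more reproducible than picking the lowest point by eye.

For figures or subtractions, you can put everything on a common field axis by multiplying each axis by the reference frequency divided by that spectrum's recorded frequency. This changes the splittings by only about 0.02%, far below your reading error. Keep the frequency with each file, since you would need it for simulations or g values.

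In future sessions, just retune after each swap and keep the filling height and insertion depth consistent. Temperature deserves more attention than frequency, because the outer splitting in liposomes can change appreciably over a few degrees, especially near a phase transition. Give each capillary a few minutes to equilibrate before you scan.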